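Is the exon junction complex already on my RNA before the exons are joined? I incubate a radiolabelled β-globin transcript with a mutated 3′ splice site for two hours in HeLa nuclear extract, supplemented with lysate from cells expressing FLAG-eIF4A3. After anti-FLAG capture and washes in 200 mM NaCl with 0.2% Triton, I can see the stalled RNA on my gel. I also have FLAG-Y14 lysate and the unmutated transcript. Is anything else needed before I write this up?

A deposited eIF4A3–MAGOH–Y14 clamp withstands 1% Empigen BB without crosslinking, whereas eIF4A3 merely recruited to a spliceosome washes off. Your Triton buffer retains both, so your band is ambiguous.

Repeat the reaction and split it. Process half as before, and give the other half 1% Empigen during binding and every wash. Compare recovery relative to input after subtracting a tag-only control. Stalled RNA that persists indicates deposition before ligation.

For a positive control, splice the unmutated transcript with FLAG-Y14 present. Although Y14 holds RNA indirectly, it should still recover mRNA in Empigen.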